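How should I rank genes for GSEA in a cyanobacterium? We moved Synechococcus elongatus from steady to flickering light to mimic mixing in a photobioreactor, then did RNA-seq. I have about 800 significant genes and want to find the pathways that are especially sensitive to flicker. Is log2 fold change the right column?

Adjust it first, because fold change favors genes that vary under everything and hides normally steady ones. From hundreds of diverse S. elongatus transcriptomes, estimate each gene's plasticity (TP): its standard deviation of log2(RPKM + 1), minus the LOESS trend with mean expression, plus the average fitted value. For significant genes in each direction, fit log10|LFC| against log10(TP) by LOESS. Rank by sign(LFC) × (10^e + 10^m), using residual e and mean fitted value m. Skip this if you lack a varied compendium or |LFC| doesn't track TP, and verify new hits experimentally.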